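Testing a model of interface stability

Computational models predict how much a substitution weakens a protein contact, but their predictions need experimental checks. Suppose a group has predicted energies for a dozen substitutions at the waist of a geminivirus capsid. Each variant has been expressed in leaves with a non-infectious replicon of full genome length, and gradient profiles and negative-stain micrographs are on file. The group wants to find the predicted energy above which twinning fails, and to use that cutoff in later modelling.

The usual approach is to label a variant as assembling if it bands normally and forms pairs, but this can put completely defective variants in the successful class. Full-length DNA supports doubles, in which two distinct isometric shells lie together without a geminate interface. Their banding is unremarkable because density depends chiefly on the ratio of protein to DNA. A cutoff fitted to these labels may be far too permissive, or a sound model may seem useless.

Begin by securing a fair reference. Wild type must come from the same expression system, with the same replicon, which must express no coat protein. Purify all samples alike, as doubles seem to fall apart readily.

The decisive step is to relabel the particles by how their halves meet. Establish criteria on wild type, then score without knowing the variant or its predicted energy. Count a geminate, G, only where a straight boundary extends across the particle's entire width. Count two rounded shells lacking that boundary as a double, D, and a lone shell as I. List ambiguous cases apart. Resolve doubtful junctions by comparing two-dimensional class averages with a known geminate structure. Because long particles tend to lie flat in stain, a three-dimensional answer may need cryo-EM.

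Calculate G/(G + D + I) and G/(G + D) for each variant. When n particles include no geminates, the approximate 95% upper bound is 3/n. For a begomovirus protein, cross-check with half-length DNA, where singles alone suggest failure if wild type makes geminates. Proteins from other genera may yield no particles in that test.

Now fit the cutoff. Treat variants with only doubles and singles as interface failures, and those with geminates at wild-type frequency as tolerated. Few mutants have been examined for this behaviour and the counting scheme is unvalidated, so inspect class averages for the variants nearest the cutoff.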